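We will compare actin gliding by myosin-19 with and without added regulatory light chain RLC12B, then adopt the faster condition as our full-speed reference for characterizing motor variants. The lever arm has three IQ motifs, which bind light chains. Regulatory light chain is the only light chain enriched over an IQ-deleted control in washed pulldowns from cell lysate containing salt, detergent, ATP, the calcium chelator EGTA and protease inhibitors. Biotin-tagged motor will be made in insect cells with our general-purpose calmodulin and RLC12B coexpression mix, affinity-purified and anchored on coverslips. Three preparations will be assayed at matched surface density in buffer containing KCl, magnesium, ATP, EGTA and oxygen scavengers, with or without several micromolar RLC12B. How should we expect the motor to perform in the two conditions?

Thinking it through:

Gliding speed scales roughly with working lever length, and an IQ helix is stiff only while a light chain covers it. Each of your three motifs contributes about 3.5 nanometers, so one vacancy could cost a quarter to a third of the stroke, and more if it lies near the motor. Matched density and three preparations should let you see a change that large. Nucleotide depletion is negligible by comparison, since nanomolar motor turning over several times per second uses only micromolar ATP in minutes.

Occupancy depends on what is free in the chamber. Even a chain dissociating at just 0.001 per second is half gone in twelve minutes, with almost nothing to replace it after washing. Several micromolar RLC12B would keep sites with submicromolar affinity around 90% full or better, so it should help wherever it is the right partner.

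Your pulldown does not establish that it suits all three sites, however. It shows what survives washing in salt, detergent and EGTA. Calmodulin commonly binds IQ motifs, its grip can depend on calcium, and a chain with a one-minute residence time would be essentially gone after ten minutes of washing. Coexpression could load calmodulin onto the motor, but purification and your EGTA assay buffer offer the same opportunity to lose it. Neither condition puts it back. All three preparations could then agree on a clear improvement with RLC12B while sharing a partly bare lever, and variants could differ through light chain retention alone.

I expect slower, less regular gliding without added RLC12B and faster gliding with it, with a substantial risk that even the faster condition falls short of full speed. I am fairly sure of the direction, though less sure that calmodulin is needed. The size of that improvement may be small, though. A chain that withstands washing in salt and detergent is probably still on your purified motor, leaving few of its own sites to refill. Where would the extra RLC12B go? IQ motifs resemble one another, so at several micromolar it might occupy a neighboring site without supporting the lever properly. Each chain therefore needs testing separately as well as in combination.

Whether such an excess does harm is an experimental question with only limited evidence so far, beyond what your design reveals. This motor tends to glide two to three times faster with free calmodulin than in either of your buffers, and more slowly again when extra regulatory chain accompanies it.

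Treat both proposed conditions as very likely too slow for a reference. Run the same preparations across 0 to 10 µM calmodulin, omitting RLC12B from one series and including it in another, and assay every variant at the best saturating condition. I expect that to mean supplying RLC12B through coexpression only, which the titration will check.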